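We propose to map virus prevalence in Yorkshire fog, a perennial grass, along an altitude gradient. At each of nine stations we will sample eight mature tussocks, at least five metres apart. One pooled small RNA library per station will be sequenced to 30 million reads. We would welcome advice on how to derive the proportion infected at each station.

The choice matters because your libraries record a product of the host's defence, one step removed from infection. Evidence that needs such an intermediate step disappears when the step falters. Yeast two-hybrid tests, for example, can miss proteins that really bind, probably because the cell destroys one before it can signal.

Here, read yield reflects silencing activity as well as virus abundance. Mature tussocks may silence persistent infections weakly, though this is unproven. Prevalence inferred from reads would run low, and differences in yield could pass for an altitude trend.

Please state that a deep library can appear negative with most or all tussocks RT-PCR positive, and that no station's reads provide a detection limit for another. Reserve part of all 72 extracts. Budget for RT-PCR of all nine pools against every virus found in any library or earlier local survey, with controls and sequenced products. Then test each tussock in the RT-PCR-positive pools, regardless of read count, and give positives out of eight with a binomial interval.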